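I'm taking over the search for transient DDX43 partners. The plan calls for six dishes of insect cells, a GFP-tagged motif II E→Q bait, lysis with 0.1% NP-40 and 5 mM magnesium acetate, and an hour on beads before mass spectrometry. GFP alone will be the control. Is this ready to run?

Everything hangs on a mutation doing here what it does in a related enzyme. But stopping catalysis doesn't dictate which shape a protein stops in, or who stays bound to it.

E→Q traps Vasa complexes. The DDX43 version grips RNA in ATP, but brings down less of its Argonaute than wild type does. That's only one partner, though if others follow suit, I'll get a short list and mistake it for a clean one.

So I'll switch to full-length wild type, let complexes form in the cells, and try halting turnover at lysis: 1 mM EDTA, no magnesium and no ATP, through all three washes. A pilot will set that against 5 mM magnesium acetate and against magnesium plus AMP-PNP, scored as Argonaute per bait above the GFP control. Some partners need nucleotide and others are evicted by it, so I'll submit samples both with and without it.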